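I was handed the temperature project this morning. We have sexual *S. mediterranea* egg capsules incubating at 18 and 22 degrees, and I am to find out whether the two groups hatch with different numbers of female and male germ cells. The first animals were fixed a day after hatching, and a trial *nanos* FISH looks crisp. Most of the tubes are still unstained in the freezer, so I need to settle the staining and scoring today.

I should co-stain for *nanos* and *piwi-1* and count only double-positive cells, checking each nucleus in single sections. Otherwise my female totals could run about 2.5-fold high, since around 60% of anteroventral *nanos* cells have no *piwi-1* and are probably somatic. My male totals would be fine either way. That proportion is thinly documented, so I will measure it at each temperature. A change in those extra cells could otherwise pass for a germline effect. Our *klf4l* probe is no shortcut, as I would lose almost half the female germ cells.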